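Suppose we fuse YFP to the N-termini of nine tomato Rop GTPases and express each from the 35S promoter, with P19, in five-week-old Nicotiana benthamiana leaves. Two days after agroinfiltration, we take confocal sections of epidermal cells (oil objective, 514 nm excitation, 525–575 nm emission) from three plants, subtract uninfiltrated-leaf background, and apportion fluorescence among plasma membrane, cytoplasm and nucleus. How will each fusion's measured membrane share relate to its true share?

Your tag is at the sensible end, since it leaves the C-terminal lipidation sites and polybasic region free. The harder part is assigning the light to a compartment. In mature pavement cells, the vacuole squeezes much of the cytoplasm into a layer often only a few hundred nanometres thick. Your lateral resolution is roughly 200–250 nm at best, and focusing an oil objective into watery tissue worsens it. Membrane and cortical cytoplasm will therefore merge into one outline.

This is a large effect, because even free YFP outlines these cells. As a rough illustration, if a fusion is 40% membrane, 50% cytoplasmic and 10% nuclear, and you score three-fifths of its cytoplasmic signal as rim, you will report 70% membrane. Subtracting uninfiltrated-leaf background cannot correct this, because the misplaced signal is real YFP.

P19 and the 35S promoter also do more than brighten the image. High expression can outstrip lipidation or RhoGDI binding, changing the soluble pool. That may make the fusion differ from the native Rop, but it alters the true distribution in your cells and leaves the optical error in place. Likewise, any YFP cleaved from the fusion will add nuclear and cytoplasmic signal. It could offset the overestimate if cleavage were extensive, but that is less likely, and an anti-GFP blot would reveal it.

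I would expect the measured membrane share to exceed the true share, with the greatest inflation for the most soluble fusions and little for those almost entirely on the membrane. Differences among the nine will be compressed, and a bright rim alone will not establish membrane binding. Co-express a soluble red protein, scale its signal to YFP in cytoplasmic strands, and use it to subtract the cytoplasmic contribution at the rim. Calibrate with free YFP and a known plasma membrane marker, and check key fusions by soluble versus microsomal fractionation.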